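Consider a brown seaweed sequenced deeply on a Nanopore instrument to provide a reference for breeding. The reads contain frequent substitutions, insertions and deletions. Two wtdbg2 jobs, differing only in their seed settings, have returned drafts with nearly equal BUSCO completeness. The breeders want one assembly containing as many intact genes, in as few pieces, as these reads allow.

Overlap detection starts from matching seeds. Homopolymer-compressed k-mers tolerate miscounted runs of a base, whereas ordinary k-mers preserve distinguishing length information. Each can therefore plausibly find overlaps the other misses, leaving different breaks and different intact genes.

Let A and B be the complete BUSCO sets from the two seed types, with A the larger, among N genes searched. Choosing the winner yields |A|/N. Combining them could add up to roughly (|B| − |A ∩ B|)/N, which totals cannot reveal. Hence, compare identifiers, merge complementary drafts with quickmerge using A's assembly as query, and verify gains at matched polishing without excess duplication or length.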